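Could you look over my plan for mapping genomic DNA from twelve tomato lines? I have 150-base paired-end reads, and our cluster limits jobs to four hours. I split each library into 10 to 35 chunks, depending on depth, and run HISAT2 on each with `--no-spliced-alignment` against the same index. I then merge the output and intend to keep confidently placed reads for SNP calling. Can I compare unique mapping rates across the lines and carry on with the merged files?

Yes, you can use the merged files. Unequal chunk counts are a concern in default HISAT2 alignment of RNA-seq, where each process learns splice junctions as it goes. Smaller inputs appear to reveal fewer alternative placements, which inflates the unique count. Your command includes `--no-spliced-alignment`, so learned junctions play no part in placing your reads. Choose whatever chunk size fits the queue, and proceed as follows.

1. Keep mates together when splitting, and give all chunks from a library the same sample and library labels.
2. Verify that every job completed and that the merged file accounts for all input pairs.
3. Sort and mark duplicates across the whole library, since copies of a fragment can land in different chunks.
4. Calculate each line's unique rate by dividing its summed uniquely aligned pairs by its summed input pairs. Averaging percentages would overweight a short final chunk.
5. Apply your usual mapping quality filter, inspect coverage and call SNPs.

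If one line maps poorly, look at read quality, contamination and divergence from the reference.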